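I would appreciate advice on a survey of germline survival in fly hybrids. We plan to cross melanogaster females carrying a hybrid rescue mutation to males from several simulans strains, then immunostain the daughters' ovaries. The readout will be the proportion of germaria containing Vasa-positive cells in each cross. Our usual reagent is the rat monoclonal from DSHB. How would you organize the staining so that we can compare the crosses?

Score the survey with an anti-Vasa that recognizes both species, if you have one. Your monoclonal detects only the melanogaster protein. In daughters of Hmr^2 mothers and simulans w.501 fathers, it misses germ cells from the germarium through stage 3 and so overstates their loss, while still staining older chambers. For that cross, a cross-reactive antibody is required. Validate it on germaria of both parental species and set the imaging on hybrid germaria.

Whether other strains behave this way is not established, so use the same antibody for them too. If you cannot get it yet, stain a few ovaries from each of those other crosses beside pure melanogaster ovaries, using the monoclonal and anti-alpha-spectrin. Find cells with spectrosomes or branched fusomes, which identify early germ cells independently of Vasa.

If those cells are reliably Vasa-positive in both samples, keep the monoclonal for that cross. If they are negative in both, fix the protocol. If only the hybrid cells are negative, change antibodies before scoring.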